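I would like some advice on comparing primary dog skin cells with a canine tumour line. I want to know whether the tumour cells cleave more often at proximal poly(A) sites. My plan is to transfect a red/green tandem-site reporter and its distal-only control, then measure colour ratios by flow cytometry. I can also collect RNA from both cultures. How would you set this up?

Most people would transfect once at their usual dose, but that understates differences between HepG2 and HeLa and could do so in dog cells. The explanation might lie in plasmid chromatin or elongation rate, or just as plausibly in transfection stress or excess copies swamping processing.

Measure endogenous isoform ratios first. Then test both constructs at your usual dose and at one tenth of it. Keep a dose only if it clearly reproduces the separation in the RNA. Otherwise try piggyBac integration, and if that misses too, let endogenous RNA answer your question.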